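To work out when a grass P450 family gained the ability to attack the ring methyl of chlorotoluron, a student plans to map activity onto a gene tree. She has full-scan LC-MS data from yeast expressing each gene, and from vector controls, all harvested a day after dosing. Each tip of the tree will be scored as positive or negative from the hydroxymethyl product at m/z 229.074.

Each initial turnover makes one primary alcohol. That molecule can remain, become aldehyde reversibly, or end up effectively trapped as acid. Ignoring other losses, the amount hydroxylated therefore equals alcohol plus aldehyde plus acid. The first term alone can be zero for an active enzyme, creating a false evolutionary loss.

She should search 229.074, 227.058 and 243.053, respectively, and score any confirmed product above vector background as positive. Chlorotoluron's alcohol can persist, so it stays in the search. Because cells can also conceal activity, a negative tip needs a negative microsomal assay too.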